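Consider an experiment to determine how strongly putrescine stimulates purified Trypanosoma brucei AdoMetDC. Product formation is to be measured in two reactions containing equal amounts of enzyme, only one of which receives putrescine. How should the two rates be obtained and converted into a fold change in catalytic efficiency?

The unstated variable is how long the enzyme spends with putrescine before substrate arrives. According to what has been reported, 2 h at 37°C yields full stimulated activity and leaves basal activity as it was.

Well below Km, the rate is v = e[E][S], where e is the apparent catalytic efficiency and [E] is total enzyme. Let p(t) and b(t) be the efficiencies with and without putrescine after preincubation for time t. At matched concentrations, the rate ratio is R(t) = p(t)/b(t).

Since b is constant, R(0)/R(2 h) = p(0)/p(2 h). Any activity still missing at time zero therefore lowers the measured stimulation in direct proportion. That fraction has no established value, so no correction factor is available, and R(2 h) must be measured directly.

The formula also shows why the control matters. If b were to halve under different conditions, R would double with no gain in p, and a shorter incubation would be needed.

For this experiment, then, incubate the enzyme with and without 4 mM putrescine for 2 h at 37°C, initiate both reactions with substrate well below Km, and quote their ratio with the incubation conditions.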